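Crosslinking young pancreas with EDC before decellularization

When decellularizing embryonic or newborn tissue, one might expect a protocol with brief, dilute alkali to preserve its three-dimensional layout. Yet newborn mouse pancreas processed with acetone, about 20 minutes in 10 mM NaOH, and DNase looks collapsed in sections. Collagen and laminin remain, but the basement membranes are discontinuous. Immature matrix is a possible but unproven explanation, and damage from this particular processing could also be responsible.

With this protocol, crosslink the tissue with the carbodiimide EDC before removing its cells. Treated scaffolds keep visibly native-like architecture and basement membranes, while cellular staining still disappears. EDC joins carboxyl groups to amines. It may permit cell removal by reacting only outside cells, but that isn't established.

Agitate the tissue for 5 minutes at room temperature in 5 mM EDC in 0.1 M MES, pH 4.7, then rinse with water. This works for fresh newborn pancreas and frozen-thawed embryonic day 14.5 pancreas.

The following sequence, with water rinses between steps, then removes the cells. Treat newborn tissue with acetone for 2 hours, changing it halfway, then with 10 mM NaOH until transparent, about 20 minutes, and finally with 500 U of DNase I at 37°C for 2 hours. For embryonic tissue, use 30 minutes, about 8 minutes and 30 minutes, respectively. Before seeding, wash for three days in PBS with antibiotics and 4 hours in medium.

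Most sulfated glycosaminoglycans are still lost. Stronger or longer crosslinking might retain more, but risks trapping cell-surface proteins. Mouse embryonic stem cells seeded on newborn scaffolds remain viable at six days, with or without EDC. Most stay outside. Slightly more enter the large interlobular spaces after crosslinking, but they do not repopulate acinar, ductal or interstitial spaces. Don't assume that EDC leaves stiffness or progenitor differentiation unchanged.

Crosslinking is crucial at embryonic day 14.5 and matters less by two weeks after birth, so mature pancreas may not need it. Neither the collapse nor its prevention is established for other organs, species, or detergent or acetone-free methods.

With other young tissues or removal methods, start with 5 mM EDC for 5 minutes, alongside matched pieces given MES alone. Stain for laminin or collagen IV, nuclei and E-cadherin, using native tissue as the reference for structure and cell removal.

When embryonic or newborn mouse pancreas must keep its shape through acetone, NaOH and DNase, crosslink it with EDC first.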